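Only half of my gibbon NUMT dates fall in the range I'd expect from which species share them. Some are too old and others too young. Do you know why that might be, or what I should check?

My best bet is noise in the dates, since short NUMTs carry few substitutions and the four gibbon genera split almost simultaneously. I'd check these in order:

- Plot the mismatch against length and add confidence intervals. If short loci are the outliers, report age brackets from sharing instead.
- Check the clock. Mitochondrial DNA evolves much faster than NUMTs and unevenly among genes, so place each NUMT on a dated mitogenome tree.
- For dates that look too old, confirm that absences are clean empty sites rather than gaps or deletions. Incomplete lineage sorting and introgression can also explain patchy sharing.
- For those too young, confirm that both flanks match across species, then compare the NUMT's identity to one mitogenome across independent assemblies. A copy several points above the rest may have been overwritten with mitochondrial sequence during assembly or polishing, so check it against long reads anchored in the flanks.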